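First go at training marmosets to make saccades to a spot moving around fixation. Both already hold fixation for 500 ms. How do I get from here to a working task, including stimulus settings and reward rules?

Teach static saccades first, then add motion gradually. These are reasonable starting settings.

1. After 200 to 400 ms of fixation, replace the fixation point with a high-contrast 0.5° to 1° spot at 4° to 5°, in one of eight directions.
2. Reward arrival within 500 ms and a 100 ms hold in a 2° radius window, immediately giving about 10 µl of juice.
3. At 75% correct, add rotation at 0.05 rev/s in either direction, moving the window with the spot. Build towards 0.25 rev/s.
4. Finally, overlap spot and fixation, lengthening the wait to 300 ms, with fixation offset as the cue.

Errors should only cost a one-second pause. Below 60% correct, go back a step. If interest fades, use small marmoset faces as targets.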